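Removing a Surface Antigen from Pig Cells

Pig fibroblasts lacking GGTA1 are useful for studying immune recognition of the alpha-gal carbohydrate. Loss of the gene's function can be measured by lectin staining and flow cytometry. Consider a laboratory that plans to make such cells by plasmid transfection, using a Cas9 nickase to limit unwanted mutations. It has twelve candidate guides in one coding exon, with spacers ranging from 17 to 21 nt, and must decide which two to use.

Most people would first test each guide with Cas9 nuclease and combine the best two. This can discard half of the best pair. Guides that are weak with a high-specificity nuclease, including extended and truncated ones, can perform well in pairs with the matching D10A nickase. One possible explanation is that the nuclease needs both HNH and RuvC, whereas D10A uses only HNH. Another is that a strong guide compensates for its partner. The first experiment should therefore test the pairs themselves.

Begin by choosing the enzyme. A good default is eSpCas9(1.1)-D10A, which combines activity with good mismatch discrimination. Nickases derived from HF1, evoCas9 and xCas9 tend to be weaker.

Next, enumerate all opposite-strand pairs whose PAMs face outward and whose spacing is no more than about 100 bp. Exclude nothing for spacer length, an extra 5′ G or an earlier nuclease result. Wherever possible, each guide should have several partners.

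Transfect each pair with the chosen nickase in three independent replicates, holding total DNA constant. Include a non-targeting control and each guide alone. Single nicks rarely cause knockout, so the latter serve only as controls.

Measure the transfected fraction around day 3 and the lectin-negative fraction around day 10, taking background from the non-targeting control. Score each well as follows:

Score = (lectin-negative fraction − background) / transfected fraction.

Rank pairs, using replicate variation to recognize ties. A guide is abandoned only when all its pairs are clearly inferior. Repeat the leaders and sequence amplicons covering both nicks, expecting mainly deletions. Select the best reproducible pair, with predicted off-targets deciding ties. If all pairs are weak, compare ordinary or Sniper D10A before changing spacers.

Support for this approach comes from plasmid experiments at a few targets in human cells. Whether a particular weak guide is useful in pig cells must be established by the screen itself.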